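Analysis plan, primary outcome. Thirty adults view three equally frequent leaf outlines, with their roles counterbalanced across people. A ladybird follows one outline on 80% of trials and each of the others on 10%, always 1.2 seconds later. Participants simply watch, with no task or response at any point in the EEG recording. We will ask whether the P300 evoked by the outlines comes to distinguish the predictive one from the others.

Subtracting the average low-probability response from the high-probability response is the usual first step. In speeded tasks this can understate knowledge, because the P300 appears to follow whether people prepare their response on each trial. Our participants have no response to prepare, so we will subtract as usual. For each person, we will compute high minus low parieto-occipital amplitude at 300–600 ms, then report the group mean and its confidence interval. Findings on cue P300s vary between laboratories, so we will check that the difference develops with exposure and compare it with reports collected afterwards.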